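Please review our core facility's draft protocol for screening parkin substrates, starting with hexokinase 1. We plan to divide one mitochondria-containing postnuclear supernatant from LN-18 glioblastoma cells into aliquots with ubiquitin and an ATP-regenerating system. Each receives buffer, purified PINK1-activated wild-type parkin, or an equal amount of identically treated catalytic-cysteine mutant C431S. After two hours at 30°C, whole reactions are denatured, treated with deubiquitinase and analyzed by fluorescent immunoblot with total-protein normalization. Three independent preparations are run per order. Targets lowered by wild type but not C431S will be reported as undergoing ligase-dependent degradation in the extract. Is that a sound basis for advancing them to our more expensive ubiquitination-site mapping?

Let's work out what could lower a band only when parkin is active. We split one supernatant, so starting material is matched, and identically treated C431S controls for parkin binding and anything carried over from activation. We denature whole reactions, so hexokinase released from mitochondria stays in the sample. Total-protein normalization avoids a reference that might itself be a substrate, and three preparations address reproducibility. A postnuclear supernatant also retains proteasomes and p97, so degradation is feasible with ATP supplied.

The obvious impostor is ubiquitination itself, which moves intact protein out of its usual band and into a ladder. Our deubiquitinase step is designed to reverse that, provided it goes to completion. That calls for the routine dilution of denaturant before we add the enzyme. It does not threaten our choice of candidates, since a target that held on to some parkin-dependent chains would still be worth mapping.

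The other way to end up with less protein is to make less of it. Could wild type and C431S differ in that respect? If we were expressing them in cells, we would have to consider effects on the target's transcription. But our cells are broken and their nuclei removed before either protein is added. All aliquots inherit the same pool of finished hexokinase 1, and there are no working nuclear genes to repress. Whatever the mutation might do to gene regulation in a cell, it cannot explain a difference between these tubes.

Loss with wild type but not C431S therefore supports ligase-dependent degradation in the extract. It does not prove that parkin modifies the target directly, and our report makes no such claim. We can keep the protocol and its wording, and send reproducible hits on to site mapping.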